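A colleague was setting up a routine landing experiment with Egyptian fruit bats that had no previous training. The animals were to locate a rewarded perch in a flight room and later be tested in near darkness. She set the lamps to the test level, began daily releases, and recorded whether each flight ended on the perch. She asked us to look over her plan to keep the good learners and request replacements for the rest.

A list of poor learners drawn up this way could blame the animals for a problem with the room. Naive bats of this species may not learn a perch's position in near darkness, although they can reach it there once it is familiar. Expect few or none to qualify within roughly a hundred trials each. Replacements would face the same obstacle.

She should change the lighting first. At about 28 lx, let the bats discover the fixed perch, with inaccessible food elsewhere as an odour control. Release them from different spots, allowing three minutes of rest after landings, until each reaches 80% success two days running. Then restore the test level, keep the layout identical, and retrain to that criterion before testing. Landings after circling count, with direct ones noted separately.

The likely explanation is that bats map the room visually and later use memory. This is unproven and the evidence is limited, but she can check the practical advice by seeing whether her slow animals improve under the lamps.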